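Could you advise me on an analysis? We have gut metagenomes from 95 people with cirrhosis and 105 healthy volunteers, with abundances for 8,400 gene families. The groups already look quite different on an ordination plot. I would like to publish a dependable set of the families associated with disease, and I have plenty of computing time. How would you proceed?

That clear separation affects when you should stop pruning. A handful of families may classify everyone well, so accuracy could stay high while you delete much of the biology.

I would split the participants into training and test sets ten times. For each training set, grow 20 random forests, changing the seed and validation holdout, and take the mean normalized Gini importance. Order the means from high to low, draw a chord between the extremes, and keep everything before the point lying farthest under it. Rerun on what remains, up to five passes, and save the families common to all ten splits after each. If the pass with the best median AUC leaves very few, examine the earlier ones.

Please start with Gini even if SHAP seems more principled. SHAP can predict equally well yet agree so poorly across splits that nothing is unanimous. Not every lab finds this, so tally selections under both using the same splits.

Finally, check test AUC against the unpruned model and seek a second cohort. Consistency alone cannot establish true biomarkers.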